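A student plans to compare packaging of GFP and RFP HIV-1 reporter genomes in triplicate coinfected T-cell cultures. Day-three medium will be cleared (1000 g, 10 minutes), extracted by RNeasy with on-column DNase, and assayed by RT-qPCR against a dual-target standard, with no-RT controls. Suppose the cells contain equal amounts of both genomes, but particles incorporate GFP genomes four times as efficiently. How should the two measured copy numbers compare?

The medium should contain about four GFP genome copies for every RFP copy. The two RNAs are equally available inside the cells, so their ratio in released particles reflects the packaging preference. With similar assay efficiencies, that is a difference of about two PCR cycles.

What could undo this is reporter RNA that reaches the medium without being packaged. A 1000 g spin removes cells but leaves small debris and vesicles, which would carry the two genomes at the cellular ratio of one to one and pull the result towards equality. However, it would take a large amount to hide the preference. As a rough illustration, if 10% of all measured copies came from this source, the ratio would be about 3.3. To bring it down to two, nearly half would have to be unpackaged. That is unlikely in a reasonably healthy, productively infected culture, where virions accumulate over days and protect their genomes, while naked RNA is quickly degraded by nucleases in the medium.

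The assay handles the other main sources of bias. DNase removes plasmid and proviral DNA, the no-RT controls reveal any that remains, and the dual-target standard puts both amplicons on the same copy-number scale. Extraction losses affect both genomes alike because they come from the same sample.

The straightforward expectation holds, and the triplicates should give a GFP to RFP ratio close to 4:1, with GFP making up about 80% of the reporter genomes.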